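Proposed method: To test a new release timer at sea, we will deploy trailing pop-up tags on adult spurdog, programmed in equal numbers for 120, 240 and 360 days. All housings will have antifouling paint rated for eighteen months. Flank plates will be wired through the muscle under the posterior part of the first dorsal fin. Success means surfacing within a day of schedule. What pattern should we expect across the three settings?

Comments: Fouling is the familiar threat to long deployments, but the paint should outlast yours. However, the test treats the intended release as the only way out, while a second connection, metal bearing on flesh, stays loaded throughout. Connections like that can slip progressively, so the longer the wait, the likelier they are to part first.

Here the timer is racing wires that migrate through thin muscle, probably under drag, and can come free in six or seven months. Expect good results at 120 days and many early arrivals in both longer groups. A sound timer would appear to fire prematurely.

The front wire belongs in the cartilage at the base of the first dorsal spine, which can hold for a year, although it has been little tested. Amend all three groups as follows.

1. Dissect a size-matched carcass to find the cartilage and a safe depth.
2. Align the front plate holes with the spine's base.
3. Pass the front needle through that cartilage, avoiding the hard spine and vertebral column.
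4. Pass the rear needle parallel through muscle, thread both wires and secure the plates.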